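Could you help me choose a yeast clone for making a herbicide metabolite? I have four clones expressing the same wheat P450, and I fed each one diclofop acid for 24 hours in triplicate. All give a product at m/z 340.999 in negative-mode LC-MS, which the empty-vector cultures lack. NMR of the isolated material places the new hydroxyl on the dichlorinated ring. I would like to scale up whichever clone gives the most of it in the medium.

Your comparison will work as proposed. I would hesitate to rank clones by a hydroxylated product if it were a primary alcohol, such as one formed from an aryl methyl group. A day in yeast can convert that kind of product to a carboxylic acid and hide the turnover. Your NMR places the hydroxyl directly on an aromatic ring, making it a phenol, so that route is closed.

1. Keep the 24-hour harvest, with the same starting density, induction and dose for every clone.
2. Extract equal volumes of medium and integrate the 340.999 peak at the retention time of your isolated product.
3. Calibrate with that purified material diluted in empty-vector medium, and keep the samples within the linear range.
4. Choose the clone with the highest mean concentration. If the differences are no larger than the replicate scatter, take the one that grows most reliably.
5. Check the yield in one larger flask before committing the whole batch.

Report these values as culture yields. They reflect expression and growth as well as catalysis, which suits your purpose of choosing a producer.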